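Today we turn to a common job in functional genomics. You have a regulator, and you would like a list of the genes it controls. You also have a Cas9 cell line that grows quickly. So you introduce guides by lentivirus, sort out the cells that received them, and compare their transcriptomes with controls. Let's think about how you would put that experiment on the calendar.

Your instinct will be to give the knockout a week or two. But what is in the dish during that wait? Even among sorted cells, true knockouts sit beside cells that still make working protein. Those neighbours may outgrow them, and the knockouts themselves may adapt. Hundreds of genes can respond between days three and five, with little left to see by day seven. Passing a fitness screen doesn't exempt a gene from this.

So write down these defaults: day four for a non-essential gene, day two for an essential one.

They rest on limited evidence, and findings elsewhere are mixed. Slow growth or a long-lived protein will move them. Test your own system on days two, three, four, five and seven, with controls and a measure of knockout at each, and pick the first day that gives a reproducible signature. Use several guides and plenty of replicates, because the mixture shrinks every effect.

And when someone shows you a flat result from day fourteen, with beautiful replicates, ask what happened on day four. Until they have looked, they cannot say the regulator does little.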